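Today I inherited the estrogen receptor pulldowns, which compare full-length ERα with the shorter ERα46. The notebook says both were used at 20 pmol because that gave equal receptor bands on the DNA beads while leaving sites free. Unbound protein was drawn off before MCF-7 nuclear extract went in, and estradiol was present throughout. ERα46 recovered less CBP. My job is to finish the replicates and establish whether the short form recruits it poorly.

The 20 pmol was chosen from DNA binding alone, and nobody checked recruitment against dose. Surplus receptor can depress coactivator recovery even with vacant sites and unbound protein drawn off. ERα46 might simply peak several-fold earlier, though I cannot assume this applies to every receptor.

Before replicating, I will carry a twofold series of each form, extending well below 20 pmol, through the full assay and blot for SRC-3, a known coactivator. Each form gets the lowest dose approaching its own maximum above receptor-free beads. Then I will compare CBP.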